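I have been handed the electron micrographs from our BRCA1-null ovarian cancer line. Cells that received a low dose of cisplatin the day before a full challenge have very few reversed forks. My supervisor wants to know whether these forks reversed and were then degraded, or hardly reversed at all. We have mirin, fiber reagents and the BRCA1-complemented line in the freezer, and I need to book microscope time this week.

A quick mirin rescue could have me reporting the destruction of forks that never reversed. Besides protecting regressed arms from MRE11, mirin suppresses detectable gaps behind forks and may push repriming forks toward reversal. Either explanation could give a rescue.

So my microscope time goes to four mirin-free samples: null and complemented cells, each challenged with or without the pre-dose. Complemented cells protect reversed forks, so a drop there points to reduced formation. They adapt more weakly, so I need replicates.

Degradation needs its own measurement. Under matching treatments, I'll give IdU for 20 minutes, then CldU plus cisplatin for 60, and measure IdU tracts on two-color fibers. Challenge alone should cause roughly 30% shortening in null cells, preventable by mirin.

I'll also score internal daughter-arm gaps, confirm them with S1 nuclease, and check whether PRIMPOL depletion brings degradation back.

Intact tracts, extra gaps and less reversal in complemented cells would support suppressed formation. Short tracts and low reversal, both rescued by mirin, would support degradation. I must remember that fibers miss short resection and that redirection by mirin is unproven.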